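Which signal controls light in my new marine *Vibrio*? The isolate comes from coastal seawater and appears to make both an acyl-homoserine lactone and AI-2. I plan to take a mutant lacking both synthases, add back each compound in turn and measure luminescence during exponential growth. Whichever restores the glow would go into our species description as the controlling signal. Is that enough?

Include a mixture too. In a *V. harveyi* double synthase mutant at mid-exponential phase, the lactone HAI-1 gives about a thousandfold less light than AI-2, yet approximately doubles low AI-2's effect. Laboratories disagree even for that species, so your isolate needs its own test.

Split three independently grown, equally diluted cultures among vehicle, lactone, AI-2 and both, trying 0.25 µM each and keeping AI-2 below saturation. Compare light per OD600 at a fixed time. If the lactone brightens the AI-2 wells, describe it as contributing, however dim it is alone.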